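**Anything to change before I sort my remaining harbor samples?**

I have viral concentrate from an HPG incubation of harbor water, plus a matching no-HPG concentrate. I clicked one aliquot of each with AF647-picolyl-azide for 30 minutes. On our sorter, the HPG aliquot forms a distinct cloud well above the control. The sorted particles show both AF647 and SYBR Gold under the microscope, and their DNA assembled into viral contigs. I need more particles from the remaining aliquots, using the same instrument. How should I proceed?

Keep your 30-minute reaction.

Short reactions cause trouble when virions, which are near the limit of what a cytometer detects, end up too dim to separate from background. That is why an untested sample is best started with six hours under argon, 0.1 µM dye and plenty of copper, ligand, ascorbate and aminoguanidine. But your population already stands clear of its control, with this concentrate on this sorter. Your microscopy and assembly also support its being viral, so you have no detection problem to fix.

Make fresh cocktail and click the remaining aliquots exactly as before, including a control. Remove the reagents on 100 kDa filters, add SYBR Gold, store at 4 °C and sort within 12 hours. Draw the gate on AF647 versus side scatter using that day's no-HPG tube. Then freeze the collected particles in liquid nitrogen, lyse with alkali and run multiple displacement amplification.

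Revisit the timing if you move to a different kind of water or lose that separation.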